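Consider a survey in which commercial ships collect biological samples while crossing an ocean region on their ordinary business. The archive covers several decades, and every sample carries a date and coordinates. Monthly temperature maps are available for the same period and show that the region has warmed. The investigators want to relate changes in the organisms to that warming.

Trade determines where samples fall, so their positions can drift. After removing month and latitude effects, write temperature as T = c + wt + gx, with year t, warming rate w, longitude x and gradient g. If sampling follows x = x₀ + vt, substitution gives a sampled slope of w + gv. Because warming is slow, gv can cancel or exceed it. The full grid has v = 0 and yields w. Therefore, using one temperature product, regress temperature on month, latitude and year for both the sampled cell-months and the full grid. The difference between year slopes estimates the bias.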